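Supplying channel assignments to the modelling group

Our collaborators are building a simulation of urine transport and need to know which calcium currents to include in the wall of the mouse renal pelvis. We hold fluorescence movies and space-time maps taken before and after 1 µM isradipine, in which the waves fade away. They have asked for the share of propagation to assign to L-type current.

These maps arise when calcium rises in successive muscle cells, and the indicator glows whichever channel started the rise. A blank map therefore cannot name the channel that was blocked.

1. Run separate nicardipine, isradipine, TTA-A2 and vehicle groups before sending anything. This matters most, because isradipine also inhibits T-type channels, nicardipine may leave Cav1.3 working, and TTA-A2 tests the T-type contribution.
2. Use 1, 10 and 100 nM, then 1 and 10 µM, since selectivity falls as concentration rises. Equilibrate for ten minutes and record for five.
3. Express every wave's distance as a percentage of the longest in its recording, because omitting short waves inflates propagation. Average by mouse.
4. Measure wall motion, as contractions can outlast detectable fluorescence.
5. Recommend an L-type requirement if both dihydropyridines suppress waves below 1 µM. If isradipine is the only one that does, request Cav1.3, T-type and combined versions of the model, since the cause remains unproven.
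6. Withhold a numerical share, because these drug effects do not divide neatly among channels. Subtype assignments need genetic evidence.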